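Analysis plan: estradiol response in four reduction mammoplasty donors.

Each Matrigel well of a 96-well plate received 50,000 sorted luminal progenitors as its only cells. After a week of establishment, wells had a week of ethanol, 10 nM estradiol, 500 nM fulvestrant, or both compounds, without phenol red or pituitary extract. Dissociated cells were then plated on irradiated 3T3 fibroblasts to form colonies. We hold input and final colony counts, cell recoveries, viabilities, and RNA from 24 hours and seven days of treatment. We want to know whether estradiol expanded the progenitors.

These counts arise in two stages. Treatment acts on progenitors in the gel, and the colony plate then reveals what fraction of the recovered cells can found a colony.

Trouble arises when irradiated fibroblasts share the gel. They can nearly double progenitor frequency themselves, leaving estradiol little to add. Our gels held progenitors only, at a density where they can persist unaided. Fibroblasts entered at the readout, equally for all arms, so the ordinary comparison with vehicle is appropriate.

1. We will calculate frequency as colonies divided by epithelial cells plated, for the input and each arm.
2. We will average replicate wells within donors and divide each donor's estradiol frequency by her vehicle frequency. We will report all four ratios and their geometric mean, with a confidence interval.
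3. We will calculate absolute expansion as (final frequency × cells recovered) / (input frequency × 50,000) per well, because enrichment need not mean more progenitors.
4. We will compare vehicle with input. The two should be similar, and a large rise would prompt a search for background stimulation.
5. We will confirm that fulvestrant removes any estradiol gain. If values fall below vehicle, the fulvestrant-only arm and viabilities will help us weigh residual estrogen in the Matrigel against toxicity.
6. We will measure PGR, GREB1, H19 and ESR1 together in the 24-hour RNA, and again in the day-seven samples. Estradiol usually induces PGR in normal breast cultures, but laboratories differ, so flat PGR and TFF1 alone will not exclude a donor.

Evidence for the progenitor response is limited and mixed across laboratories. We will therefore judge its size from our own paired ratios and controls. The existing cultures answer the question, and the analysis can proceed as designed.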